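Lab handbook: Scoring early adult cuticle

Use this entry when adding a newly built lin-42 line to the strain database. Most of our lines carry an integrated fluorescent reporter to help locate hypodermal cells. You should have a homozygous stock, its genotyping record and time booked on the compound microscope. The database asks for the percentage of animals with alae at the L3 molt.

1. Never copy the parent's percentage. In lin-42 nulls, scm::gfp can nearly eliminate early alae, and mlt-10::gfp can remove most.
2. Raise marked and unmarked mutants in parallel with ample food, because starvation also suppresses alae. Marked wild types have no early alae to lose.
3. Score at least 20 stage-matched animals each by DIC, enough to reveal gross suppression. Compare any-alae and complete-alae fractions with Fisher's exact test.
4. If they differ, score unmarked animals or try elt-5::his-24::mCherry, which appears to preserve penetrance. Test every new combination, because the evidence covers only one allele.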